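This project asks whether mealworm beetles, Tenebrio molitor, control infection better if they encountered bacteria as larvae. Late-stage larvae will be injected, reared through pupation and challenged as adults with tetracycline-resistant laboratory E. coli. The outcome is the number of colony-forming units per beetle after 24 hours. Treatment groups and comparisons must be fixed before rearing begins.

The primary contrast will be live, tetracycline-sensitive E. coli versus sterile broth. A killed inoculum would avoid carryover but risks a false negative, because protection seems to need stimulation lasting through pupation. That evidence comes from mosquitoes, so secondary contrasts will examine heat-killed cells, undegradable microspheres and untreated beetles. We will model log counts from tetracycline plates by treatment, sex and their interaction. Protection from live cells and microspheres alone will support persistence. Unchallenged adults will be plated without antibiotic, and protection accompanied by surviving bacteria will be reported as transstadial immune activation.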